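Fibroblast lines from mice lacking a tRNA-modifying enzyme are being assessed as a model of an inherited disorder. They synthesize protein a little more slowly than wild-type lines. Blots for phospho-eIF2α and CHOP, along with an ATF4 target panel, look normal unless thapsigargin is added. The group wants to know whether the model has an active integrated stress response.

Ordinarily one would read those markers as negative, but long-term feedback can dampen them, and thapsigargin tests only the top of their range.

Consider instead how the signal arises. Phosphorylated eIF2α slows the reloading of scanning ribosomes with initiator tRNA. After translating ATF4's first upstream open reading frame, more ribosomes therefore bypass the inhibitory second one and reach the coding sequence.

A red protein placed behind both frames gives approximately red ∝ P × T × A, where P is promoter activity, T is general translation and A is ATF4-specific initiation. GFP from another copy of that promoter gives green ∝ P × T. Thus red/green tracks A within each cell.

Dividing again removes daily instrument variation: R = sample median ratio / same-day wild-type vehicle median ratio. Measure at least 5,000 cells per sample by flow cytometry on four days.

If the response is active, R should exceed 1 across mutant lines and fall toward 1 with both ISRIB and enzyme re-expression. The cancellation is approximate, so inspect each color. Support comes from one human cell line, so titrate ISRIB and verify thapsigargin inducibility in these fibroblasts.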